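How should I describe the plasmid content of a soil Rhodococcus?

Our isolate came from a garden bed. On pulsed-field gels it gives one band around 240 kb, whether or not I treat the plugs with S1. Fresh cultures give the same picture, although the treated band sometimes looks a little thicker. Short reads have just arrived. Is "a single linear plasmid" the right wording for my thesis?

So far you have at least one plasmid of about 240 kb, possibly linear, and cannot exclude another migrating with it. Large circles can remain trapped at the origin until S1 linearizes them. One of similar size would then merge with your existing band. The thickening hints at this, but loading and copy number also affect intensity.

Assemble the reads and examine every contig you cannot place, looking particularly for replication genes. Check possible circles by PCR outward from their ends, and sequence the products.

Next, make a specific probe for each replicon and confirm that none cross-hybridizes. Blot equally loaded treated and untreated lanes, and be sure to transfer the wells. A trapped circle reveals itself by hybridizing in the untreated well and at 240 kb after S1, whereas the plasmid you already see hybridizes at 240 kb in both lanes.

Even that plasmid could be circular, since some circles migrate untreated. Digest with a single cutter whose site is well inside the proposed ends. Linear DNA yields two shorter pieces, of which a probe may show just one, while a circle yields one full-length piece.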